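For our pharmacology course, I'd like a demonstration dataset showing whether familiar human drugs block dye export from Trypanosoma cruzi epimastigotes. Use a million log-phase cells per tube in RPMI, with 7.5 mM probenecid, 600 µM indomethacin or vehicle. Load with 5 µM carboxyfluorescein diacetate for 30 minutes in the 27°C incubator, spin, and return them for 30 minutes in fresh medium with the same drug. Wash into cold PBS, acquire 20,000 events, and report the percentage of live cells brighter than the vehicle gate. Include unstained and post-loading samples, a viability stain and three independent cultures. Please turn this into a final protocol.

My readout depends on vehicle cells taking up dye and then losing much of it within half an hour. Was 27°C chosen because it makes that loss visible, or just because the cells grow there? If export is slow, vehicle and treated cells will overlap even when the drugs work. Warming might widen the gap, although its benefit cannot be worked out in advance. What limited experimental evidence in epimastigotes suggests is that these doses can look nearly inactive at 27°C yet brighten roughly half the cells at 37°C. That may vary by strain, and running both temperatures will show whether it holds here.

I will divide three independent log-phase cultures between 37°C and 27°C, using a million cells per tube in RPMI with 7.5 mM probenecid, 600 µM indomethacin or vehicle. Each tube gets 30 minutes with 5 µM carboxyfluorescein diacetate, a spin, and 30 minutes in dye-free medium with unchanged drug and temperature. Keeping the unstained and post-loading samples, I will wash into cold PBS, check viability in every condition and acquire 20,000 events. I will report the percentage of live cells above each temperature's own vehicle gate.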